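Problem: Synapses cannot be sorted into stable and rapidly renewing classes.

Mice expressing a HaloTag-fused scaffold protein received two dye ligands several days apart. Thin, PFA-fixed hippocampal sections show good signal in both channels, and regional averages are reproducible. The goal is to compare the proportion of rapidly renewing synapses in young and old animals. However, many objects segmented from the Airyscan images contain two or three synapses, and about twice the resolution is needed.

The shortfall is only twofold, which expansion can supply without softening. Borrowing a standard digestion or SDS/heat step risks misclassifying synapses, since dye stays in the gel only while its protein does.

Remedy: Use this formulation as a whole.

1. Incubate in acryloyl-X (0.033 mg/ml in PBS) for 1 hour.
2. Agitate for 30 minutes on ice in PBS with acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each), and 4-hydroxy-TEMPO (20 µg/ml).
3. Gel in chambers at 37°C for 1 hour, then trim.
4. Proceed directly to three 1-hour changes of pure water. The tissue should not overexpand, and substituting PBS reduces separation.
5. Reimage, align channels, segment and remove local background. Calibrate both dyes against standards before classifying by their ratio.

Verification: Reports are mixed, and unsoftened brain can crack in water with other recipes. Process one section first, checking its dimensions, shape and background-subtracted signal summed over matched regions. Eightfold dilution is expected, so dim voxels alone do not show loss.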